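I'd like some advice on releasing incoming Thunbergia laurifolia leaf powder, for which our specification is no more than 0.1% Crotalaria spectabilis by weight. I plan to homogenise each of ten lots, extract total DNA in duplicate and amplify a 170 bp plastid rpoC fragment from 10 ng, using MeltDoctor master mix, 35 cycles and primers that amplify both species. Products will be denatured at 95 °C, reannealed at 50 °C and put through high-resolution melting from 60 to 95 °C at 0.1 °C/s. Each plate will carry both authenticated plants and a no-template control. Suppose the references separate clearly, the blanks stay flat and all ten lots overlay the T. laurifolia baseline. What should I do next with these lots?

What would a lot just over the limit look like in this assay? Melting analysis was developed for genotyping, where a variant usually makes up half or all of the template. It relies on the variant supplying an appreciable share of the fluorescence. Here I need to see one part in a thousand.

Shared primers roughly preserve the starting ratio, so 35 cycles won't enrich the Crotalaria. Reannealing may create heteroduplexes that help, but detection limits are still typically around one to several percent. A lot at 0.5%, five times the specification, could easily overlay the baseline. Well-separated pure references and flat blanks tell me nothing about that limit.

I also wonder whether DNA share tracks weight. Plastid copy number and DNA survival vary with tissue and drying, and Crotalaria seed or stem could yield less target per gram than leaf. That could cost severalfold more sensitivity, while the assay is already roughly tenfold or more short.

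I would therefore keep all ten lots on hold. The results argue against substitution or gross adulteration, but cannot show compliance with 0.1%. I'd retest representative samples by Crotalaria-specific qPCR or digital PCR, with an inhibition control, validated on powders blended by weight at 0, 0.05, 0.1 and 1% and taken through the whole extraction. LC-MS/MS for monocrotaline and its N-oxide would be a useful complement, since those are the hazard. I'd release only lots that pass a method shown to detect the 0.1% blend reliably.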